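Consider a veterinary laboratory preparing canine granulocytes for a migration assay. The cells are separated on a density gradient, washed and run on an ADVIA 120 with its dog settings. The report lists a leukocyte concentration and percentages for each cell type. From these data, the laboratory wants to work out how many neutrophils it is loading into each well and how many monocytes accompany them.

Let N and M be the true neutrophil and monocyte fractions. Isolation releases myeloperoxidase, so a proportion f of neutrophils stains weakly enough to enter the monocyte gate. The analyser reports N(1 − f) and M + fN. Because f is unknown, these readings cannot recover N or M.

The baso channel measures nuclei, so its total concentration C is unaffected. Measure N and M independently on a stained cytospin. A volume V then contains CVN neutrophils and CVM monocytes.

The size of f in dogs is uncertain, so compare slide and printout to gauge it.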